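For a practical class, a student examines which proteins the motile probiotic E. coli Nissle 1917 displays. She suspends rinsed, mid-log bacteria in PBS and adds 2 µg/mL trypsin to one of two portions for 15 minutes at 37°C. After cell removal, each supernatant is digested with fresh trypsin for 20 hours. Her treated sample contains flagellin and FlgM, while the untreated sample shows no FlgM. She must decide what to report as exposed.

Question 1. Most people would first subtract the untreated list and call everything left exposed. Why is that unsafe?

It assumes that secretion contributes equally to both portions. Briefly incubated, washed cells may yield detectable soluble exported protein only when trypsin is present, so FlgM can survive subtraction without being attached to the surface.

Question 2. Doesn't the long digestion of the control fix this?

No, it only makes incomplete digestion unlikely. Trypsin acting on the cells might increase export, free cell-associated protein, or produce peptides that pass through handling more easily. The evidence is sparse, comes from Salmonella and does not settle the cause. Spiking intact protein into a control before cell removal would let her test handling losses.

Question 3. What should she do with her lists?

She should label hits as surface-anchored, secreted or cytoplasmic before comparing them, then check whether FlgM follows the lysis markers, ribosomal proteins and elongation factor Tu. She should draw surface candidates from the anchored group and report FlgM separately as showing protease-dependent recovery.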